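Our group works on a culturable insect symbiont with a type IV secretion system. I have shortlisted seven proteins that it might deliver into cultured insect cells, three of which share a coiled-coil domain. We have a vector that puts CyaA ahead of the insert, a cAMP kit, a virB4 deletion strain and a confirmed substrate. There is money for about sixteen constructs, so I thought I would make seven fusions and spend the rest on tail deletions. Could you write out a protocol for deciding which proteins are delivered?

Spend the deletion money on putting CyaA at the other end of each protein. Type IV signals tend to be C-terminal, but some substrates nevertheless move efficiently only with a C-terminal reporter. Your vector alone could therefore undercount them, and replication would not reveal the loss.

1. Make CyaA–candidate and candidate–CyaA for all seven. Include all three coiled-coil proteins, because a shared domain does not guarantee a shared preference. Match the promoter and backbone, and allow a stop codon only after the complete fusion.
2. Use the last two constructs for CyaA alone and the confirmed substrate in its validated arrangement.
3. Introduce each into wild type and the virB4 strain, and check for full-length protein. This establishes expression only. The reporter could still hide a signal or interfere with folding or chaperone binding.
4. Expose cells to matched numbers of bacteria, include cells without bacteria, and measure cAMP at fixed times in independent experiments.
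5. Define background from your untreated and CyaA-only wells. Cutoffs from other laboratories do not transfer.
6. Check that the confirmed substrate gives a signal that depends on virB4. Until it does, trust no negatives.
7. Assess each arrangement separately, without averaging. One that repeatedly exceeds background and drops clearly in the mutant is enough to support delivery.
8. If only one arrangement could be tested and it was negative, record "inconclusive" and complete the other. If both were expressed and negative, record "translocation not detected", naming the arrangements and sampling times.

Plan deletions once you know which fusion works. Success with C-terminal CyaA does not itself place the signal at the N-terminus. The evidence for opposite preferences is narrow and gives no typical frequency or effect size, so compare your own pairs without expecting a particular difference.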